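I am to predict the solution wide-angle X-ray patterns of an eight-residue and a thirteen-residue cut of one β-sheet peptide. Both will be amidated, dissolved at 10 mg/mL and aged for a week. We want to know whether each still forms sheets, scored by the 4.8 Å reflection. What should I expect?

I notice that one test must cover two molecules that needn't assemble alike. A test that responds to only some arrangements makes the others look like nothing. Detergent gels do this with protein aggregates: they preserve only resistant assemblies and resolve small ones poorly, so real differences go unseen.

My selective test is the reflection, which depends on the whole lattice. If trimming changes that lattice, I could wrongly call the short peptide sheet-free.

So I can't promise a 4.8 Å peak even from true β-sheet fibrils. I may instead see one near 6 Å, possibly from sheet stacking, despite the usual 8–12 Å. I'll remove trifluoroacetate, look for the narrow 1620 cm⁻¹ infrared band in matched, week-old D₂O samples, and confirm fibrils by cryo-electron microscopy before scoring either peptide.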